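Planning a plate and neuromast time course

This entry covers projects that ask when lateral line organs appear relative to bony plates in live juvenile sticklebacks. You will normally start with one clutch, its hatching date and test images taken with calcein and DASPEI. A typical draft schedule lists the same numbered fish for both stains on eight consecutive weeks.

That schedule exposes each fish to DASPEI eight times, which reportedly makes neuromast labelling unreliable.

1. Divide the clutch in two, because missed neuromasts in restained fish could masquerade as developmental change.
2. Follow plates in one cohort using only calcein, because it tolerates weekly repetition.
3. Give new fish from the second cohort calcein each week, then DASPEI one or two days later, so both structures show together.
4. Image and retire those fish, so every count reflects a first exposure.
5. Check restained spares against stage-matched, newly stained siblings throughout, because findings vary between laboratories.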